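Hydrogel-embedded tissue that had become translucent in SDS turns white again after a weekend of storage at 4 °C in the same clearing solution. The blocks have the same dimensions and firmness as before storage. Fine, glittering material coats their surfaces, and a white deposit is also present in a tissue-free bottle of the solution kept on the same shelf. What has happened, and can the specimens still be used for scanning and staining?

The SDS has crystallised in the cold, and the specimens should still be fine for both scanning and staining. SDS comes out of solution below roughly 15 °C, and crystals on and within the gel scatter light. The deposit in the tissue-free bottle shows that the solution is responsible, while the unchanged size and firmness suggest that the gel is intact.

Warm the blocks in their solution to 37 °C with gentle shaking, without scraping the surfaces. The coating should dissolve within an hour or two, though thick blocks may need overnight to regain translucency. Warm the bottle alongside as a check. If its deposit persists, look for potassium in the buffer, since potassium dodecyl sulfate is much less soluble, and switch to fresh, warm, potassium-free solution.

Once they are translucent, wash for one to two days at room temperature to 37 °C in borate buffer or PBS with 0.1% Triton X-100, changing it several times, because residual SDS interferes with antibodies. Then equilibrate in your usual scanning buffer at scanner temperature. Mild cloudiness in PBS is normal and disappears with refractive index matching.

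For future weekends, leave blocks in SDS at room temperature, or wash it out fully before refrigerating them in PBS with 0.02% sodium azide.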